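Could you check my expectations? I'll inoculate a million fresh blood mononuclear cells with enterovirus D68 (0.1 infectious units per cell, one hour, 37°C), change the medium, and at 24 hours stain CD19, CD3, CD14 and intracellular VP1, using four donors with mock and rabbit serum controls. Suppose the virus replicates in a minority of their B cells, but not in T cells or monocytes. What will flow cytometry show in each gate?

The inoculum supplies capsid as well as infectivity, and changing the medium leaves some behind. Monocytes could therefore acquire VP1 simply by engulfing particles. Assuming roughly 100 to 1,000 particles per infectious unit, the input is 10 to 100 particles per cell, each with 60 copies of VP1. Monocytes could collect more than their share, but uptake is incomplete and digestion continues for a day. A replicating cell makes roughly millions of VP1 copies. Uptake might thus cause a dim shift, but is unlikely to mimic a bright infected population at this dose.

The staining reagents also have other effects. Rabbit IgG binds human Fc receptors, particularly on monocytes, while fixation and permeabilisation expose further nonspecific sites. Dead cells add to this stickiness. The rabbit serum control and VP1-stained mock should reveal most of that background, provided thresholds are set separately for each lineage. Fc blocking and a fixable viability dye will reduce it.

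The culture plastic retains monocytes, so gentle harvesting can underfill the CD14 gate. That changes the number recovered without creating VP1-positive cells, and collecting the adherent fraction addresses it. The medium change removes mainly unbound virus, leaving attached or internalised virus to proceed, and 24 hours is ample for capsid synthesis.

The CD19 gate should show a small, distinct VP1-positive population, plausibly a few percent depending on donor, with most B cells overlapping the mock. The CD3 gate should remain at background. The CD14 gate should have higher baseline fluorescence and possibly a slight shift, but no convincing bright subset above its own controls. Since B cells make up only roughly 5 to 15% of the sample, positives will probably be under 1% of all cells, so acquire several thousand CD19 singlets.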